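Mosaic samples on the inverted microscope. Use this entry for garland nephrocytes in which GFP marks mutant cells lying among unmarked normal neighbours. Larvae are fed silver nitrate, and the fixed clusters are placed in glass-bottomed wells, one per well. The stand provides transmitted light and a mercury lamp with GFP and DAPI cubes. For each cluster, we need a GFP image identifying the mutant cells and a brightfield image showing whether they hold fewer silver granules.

Brown the inclusions with UV before brightfield capture. Left untreated, they may be too pale a yellow to distinguish mutant cells from their neighbours.

1. Warm the lamp and calibrate on a spare silver-fed control, photographing after 0, 5, 10, 20 and 40 seconds of total DAPI-cube illumination. Take the shortest time giving full darkening. Expect around 10 seconds, although this varies with the optics and has not been optimised.
2. Centre each cluster using transmitted light, because browsing under UV darkens cells unevenly.
3. Record GFP first, with equal exposures, since UV can bleach it.
4. Illuminate the whole cluster through the DAPI cube for the calibrated time. The browning is permanent and depends on dose, so use one objective, attenuation and diaphragm setting for every well.
5. Collect brightfield images at several depths and merge them to include all granules. For comparability, retain camera settings chosen on UV-treated normal cells.
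6. Process a well from larvae given no silver in the same way. An absence of brown granules there supports attributing the colour to silver.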